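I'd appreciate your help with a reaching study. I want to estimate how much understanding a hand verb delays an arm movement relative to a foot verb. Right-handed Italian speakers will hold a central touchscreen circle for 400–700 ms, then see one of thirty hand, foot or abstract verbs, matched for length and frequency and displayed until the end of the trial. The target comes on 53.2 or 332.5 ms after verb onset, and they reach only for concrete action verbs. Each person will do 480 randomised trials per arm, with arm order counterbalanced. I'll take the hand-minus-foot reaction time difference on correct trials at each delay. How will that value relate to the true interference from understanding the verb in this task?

In this go/no-go design, participants must understand the verb well enough to decide whether to move. Hand and foot verbs both require the same reach, so subtracting their reaction times removes the shared costs of seeing the word, detecting the target and launching the arm. What remains is the extra delay associated with hand verbs. Randomisation spreads practice and fatigue over both categories, and you have about 80 trials per category, delay and arm before errors.

The verb does stay visible while the reach is prepared, so people could keep reading it. To bias the subtraction, that would have to add a cost unrelated to meaning that differed between hand and foot verbs. Both are displayed in the same way and matched for length and frequency, and a familiar word is read within a few hundred milliseconds whether or not it then disappears. If its continued presence keeps hand-related meaning active for longer, that is part of the interference in the task you have defined.

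Your hand-minus-foot difference should therefore estimate that interference directly, within sampling error across people and verbs, with positive values meaning that hand verbs delay initiation more. Report it with a confidence interval for each delay. The 53.2 ms value captures interference when comprehension overlaps with preparing the reach, while the 332.5 ms value captures what remains after comprehension has had a head start. You can leave the display as planned.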